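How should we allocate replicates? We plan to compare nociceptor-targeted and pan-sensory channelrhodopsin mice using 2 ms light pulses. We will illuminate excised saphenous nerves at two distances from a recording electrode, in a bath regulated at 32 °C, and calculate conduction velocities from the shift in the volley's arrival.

Temperature drift would be most people's worry, but your bath is regulated. More interesting is the reliance on one abrupt stimulus, which can make unlike systems seem alike. In behaving mice, slowly rising light exposes differences in withdrawal latency and its variability that pulses understate, possibly through inhibition by touch fibres. Whatever the mechanism, that discrepancy concerns how a nervous system turns sensory input into movement. Your nerves have no spinal cord or brain attached, and no withdrawal to delay.

Put all your trials into pulses, whose sharp onset gives you a volley to time. Average repeated sweeps at each distance, and divide the separation by the latency shift for each peak. Combine nerves from the same animal, and count mice as your replicates.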